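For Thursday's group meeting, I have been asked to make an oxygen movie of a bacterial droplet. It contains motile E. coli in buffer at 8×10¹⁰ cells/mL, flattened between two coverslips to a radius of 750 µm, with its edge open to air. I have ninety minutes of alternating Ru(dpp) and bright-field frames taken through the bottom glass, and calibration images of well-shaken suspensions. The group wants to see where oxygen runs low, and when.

A quick pixel-by-pixel movie would show oxygen returning to the centre just when there is none. My radius is well beyond the roughly 300 µm penetration length, so central cells should stop swimming and carpet the bottom glass. That carpet dims the dye, and dimmer reads as more oxygen. The size of the error is not established. Shaken standards have no carpet, and transmitted light averages over depth, so I cannot rely on either for a correction.

The main job is to outline the dense core from bright field, independently of the dye. I must do this for every frame, because a core can appear within minutes and later erode. I will confirm immotility at high magnification, on a fresh droplet if necessary, and show the core in grey as "inferred anoxic". Frames without one can be converted whole.

For the motile shell, I will subtract background, calculate F = I/I_air and use c/c_sat = (F₀/F − 1)/(F₀ − 1), taking F₀ from the anoxic standard. Finally, I will flag the dense rim band and check that oxygen falls to about zero where the grey begins.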